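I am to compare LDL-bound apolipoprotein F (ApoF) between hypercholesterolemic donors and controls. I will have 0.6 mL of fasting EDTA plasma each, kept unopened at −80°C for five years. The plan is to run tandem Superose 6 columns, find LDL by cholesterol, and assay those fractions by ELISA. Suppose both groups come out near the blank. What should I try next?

Before reaching for a more sensitive assay, I should consider that I am measuring an association long after the blood was drawn. Unless something fixes a mixture in its starting state, it can go on changing, and the original form dwindles as later ones build up. The protein partners SpyCatcher and SpyTag apparently keep joining in stored gel samples even after boiling in detergent, possibly because one refolds. I may be trusting the freezer as others trust the boiling.

In fact, ApoF does leave LDL at −80°C, thawed or not. After five years little will remain there, and I could wrongly call the groups alike. Its destination has to be looked up: it elutes at about 96 kDa, while the HDL-associated pool at 470 kDa appears stable.

So I will widen the search. I will load 400 µL of filtered plasma, collect 1 mL fractions, and assay every one from before LDL until past albumin. After dividing the profile at its valleys, I will total concentration times volume in each peak, checking that together they recover about 90% or more of the ApoF loaded. Leaving out the 470 kDa peak, I will report LDL plus 96 kDa as reconstructed LDL-bound ApoF.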